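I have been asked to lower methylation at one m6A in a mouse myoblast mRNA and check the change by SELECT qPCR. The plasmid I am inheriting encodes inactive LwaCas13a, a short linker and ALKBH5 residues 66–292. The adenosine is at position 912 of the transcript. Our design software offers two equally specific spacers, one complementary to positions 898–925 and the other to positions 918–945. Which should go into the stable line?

My instinct says 918–945, since ALKBH5 prefers single-stranded RNA and that guide leaves 912 unpaired. But with this short-linker, domain-only editor, guides covering the m6A can lower methylation where adjacent guides fail, for reasons that aren't settled. That is known in human embryonic stem cells, so in myoblasts it is a risk I should check. I'll test both spacers in pooled cells against a non-targeting guide and the inactive H204A fusion. Unless that test says otherwise, the line gets 898–925, which covers the adenosine.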